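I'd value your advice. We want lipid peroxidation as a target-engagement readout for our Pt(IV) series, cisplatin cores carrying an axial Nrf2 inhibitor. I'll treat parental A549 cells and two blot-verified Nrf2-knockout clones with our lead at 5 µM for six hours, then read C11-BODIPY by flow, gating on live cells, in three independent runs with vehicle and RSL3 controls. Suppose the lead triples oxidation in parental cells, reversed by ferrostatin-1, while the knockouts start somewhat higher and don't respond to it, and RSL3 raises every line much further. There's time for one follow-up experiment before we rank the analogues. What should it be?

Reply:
A response that disappears in two knockouts looks like target dependence, so the follow-up should go to the strongest alternative explanation. A ceiling in the knockouts is one candidate, given their higher baseline, but RSL3 shows ample room for further oxidation. A quirk of cloning is unlikely to occur twice, and live gating with ferrostatin rescue makes it reasonable to accept the signal as lipid radical chemistry.

What concerns me is what those clones have become during weeks without Nrf2. A549 cells have defective KEAP1, so constitutive Nrf2 activity sustains their glutathione synthesis, NADPH supply and several reductases and transporters. Established knockouts will have settled into a different metabolic state, probably with less reducing capacity. Your compound depends on that capacity, because Pt(IV) must be reduced to release both cisplatin and the axial inhibitor. Within six hours, parental cells might activate much of it while the knockouts activate little, though results differ between labs on whether such a knockout impairs activation. Both clones would share that defect, and RSL3, which needs no reductive activation, would not reveal it.

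The timing adds to this concern. Inhibiting a transcription factor lowers defences only as existing proteins and glutathione turn over. That could begin within six hours, but reduction of the complex and thiol binding by released platinum could also cause oxidation in that window. Your whole pattern could therefore arise without the ligand engaging Nrf2, and you might end up ranking analogues by uptake and ease of reduction.

I would spend the experiment measuring intracellular prodrug activation in parental cells and both clones, using LC-MS to quantify intact lead and released inhibitor at a few points across the same 5 µM, six-hour exposure. Extract cold, with a spiked sample to check that reduction is not happening during workup. Comparable release would make the knockout result much stronger support for your ranking assay, whereas markedly lower release would leave it unvalidated. Unequal activation is only a risk, but I am quite confident it is the one most worth resolving.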